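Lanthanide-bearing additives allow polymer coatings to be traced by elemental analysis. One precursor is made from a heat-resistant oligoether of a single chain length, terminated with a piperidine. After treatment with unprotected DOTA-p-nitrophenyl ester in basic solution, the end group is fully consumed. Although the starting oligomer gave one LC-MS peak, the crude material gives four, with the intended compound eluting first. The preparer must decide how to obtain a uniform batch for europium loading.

Cutting out the first peak gives uniform material but may discard much of the functionalized oligomer. The other three can share its backbone and amide bond, differing only by one to three thermally removable p-nitrophenyl groups on the DOTA unit.

Mass spacing identifies them. The intended compound weighs 386.18 more than the starting amine, and each nitrophenyl group contributes another 121.02. A difference in ethylene oxide chain length would instead give steps of 44.03.

Once this pattern is established, hold the stirred reaction solution at 70 °C for 3 hours, with its base and solvent still present. A cooled sample should show the four peaks collapsing into the first. Extend an incomplete treatment an hour at a time, provided no degradation appears. Only then evaporate, separate on C18 and freeze-dry the metal-free fractions of at least 95% purity.

These conditions are a practical starting point and may need adjusting for oligomers, so heat a small portion first. In judging the benefit, allow for nitrophenyl absorbance, which exaggerates the later peaks in a UV trace.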